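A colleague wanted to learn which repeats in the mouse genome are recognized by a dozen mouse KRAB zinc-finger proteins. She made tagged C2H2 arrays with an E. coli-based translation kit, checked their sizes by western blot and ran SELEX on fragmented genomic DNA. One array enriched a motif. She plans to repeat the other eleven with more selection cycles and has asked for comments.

Mostly empty selections often arise because a translation system can make a zinc-finger array of the correct size without delivering a preparation that selects DNA. Her blots cannot reveal this. Before adding cycles, she should remake the arrays in wheat germ extract and score reproducible motifs. For human arrays, that works about half the time, versus roughly a tenth for bacterial translation, with mammalian lysate only modestly better than bacteria. The benefit for mouse proteins is an extrapolation, which she can test by running both preparations together, with her successful array as a control.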